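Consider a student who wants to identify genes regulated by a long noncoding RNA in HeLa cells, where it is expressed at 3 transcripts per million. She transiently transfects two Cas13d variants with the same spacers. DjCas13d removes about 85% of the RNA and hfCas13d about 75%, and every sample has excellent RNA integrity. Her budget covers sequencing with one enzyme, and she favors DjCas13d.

Her choice is reasonable. The deciding quantity in selecting a Cas13d is the abundance of its target. Binding to that target activates cleavage of surrounding RNAs, so a plentiful transcript produces a large pool of active enzyme. For messages in roughly the top 5% of expression, DjCas13d can disturb hundreds of genes without visibly harming rRNA. In that setting, hfCas13d is worth a small sacrifice in knockdown.

At 3 transcripts per million, however, this RNA is scarce and offers little to activate the enzyme. Either variant is considered acceptable for weakly expressed targets, so she can take the stronger knockdown. She should transfect DjCas13d with targeting and non-targeting guides, sequence biological replicates, and analyze differential expression as usual. Important hits deserve the customary confirmation by an independent method.

No exact safe cutoff is known, and findings vary between laboratories. She can verify her own system by including an untargeted fluorescent reporter and confirming, a day or two later, that it is as bright with the targeting guide as with the control.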